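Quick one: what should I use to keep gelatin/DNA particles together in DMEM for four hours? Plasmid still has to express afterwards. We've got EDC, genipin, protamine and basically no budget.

Try heat cycling first. It's free, is thought to gel the complexes and leaves the plasmid able to express. Mix type A gelatin and DNA in water at 37 °C, since hot mixing gives large, uneven particles. Then run four cycles of 30 minutes at 55 °C and 5 minutes on ice. Coat afterwards with protamine at 1 µg per 5 µg gelatin to help uptake. This may not suit every gelatin and some particles will still be lost, so check with steps 4 and 5.

If that isn't enough, use genipin. It mainly links gelatin's amines and is more likely to spare the plasmid than EDC, which can also react with DNA. Keep the crosslinking light, since too much blocks release.

1. Dilute the particles in an amine-free buffer such as 10 mM HEPES, pH 7 to 7.4. Avoid Tris.
2. Try 0, 0.01, 0.05 and 0.1% w/v genipin overnight at room temperature in the dark. Keep the gelatin near 1 mg/mL to limit bridging.
3. Remove free genipin by dialysis or gentle centrifugation, as it can be toxic. A blue tint is normal.
4. Incubate in your actual DMEM, including any serum, at 37 °C. Compare size and scattering intensity at zero and four hours, and run a gel for released DNA.
5. Transfect with equal DNA amounts and keep the mildest treatment that both holds and expresses.

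If crosslinked particles leak DNA or express poorly, condense the plasmid with protamine at 1 to 2 µg per µg DNA before adding gelatin. Protamine alone is also worth trying today, though those complexes can aggregate in medium.

Do the stability check warm, because gelatin that holds together on the bench can melt in the incubator.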